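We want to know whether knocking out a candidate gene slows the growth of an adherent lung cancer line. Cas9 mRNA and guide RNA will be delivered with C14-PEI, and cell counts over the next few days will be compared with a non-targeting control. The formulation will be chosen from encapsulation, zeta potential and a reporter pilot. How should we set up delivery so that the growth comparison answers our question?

Binding and charge readings look much the same for aggregated and dispersed C14-PEI particles. At pH 7.4, mass ratio 4 shows nearly full encapsulation and about +40 mV, yet is micron-sized, more toxic and far brighter than ratio 8.

Now, final cell count = starting count × fraction surviving delivery × subsequent fold growth. You want the last factor. A non-targeting control accounts for shared losses, but harsh delivery still leaves you comparing the survivors of an injury. You therefore need high survival with adequate editing.

Brightness is a poor guide to that trade. Moving to ratio 8 dims a reporter roughly eightfold or more, yet costs at most about a fifth of editing, and viability exceeds 80%. Mixing ratio 4 at pH 5.4 also restores small size and survival, but nearly halves editing. Raising the ratio thus comes first.

Use 4 µg polymer per 500 ng RNA in 100 µL of 10 mM HEPES, pH 7.4, for 1 hour at room temperature. Confirm diameter in buffer and medium, viability and editing, then run both growth arms at ratio 8.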